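When a signal has two prerequisites, its absence can't tell me which one failed. Today's example was heparin analysis. A glycuronidase clips off a fragment's end sugar unless that sugar bears a particular sulfate, so uncut fragments get scored as sulfated. Many lack it, and some probably survive because the enzyme also likes a sulfate on the next sugar. An enzyme's preferences get mistaken for structure.

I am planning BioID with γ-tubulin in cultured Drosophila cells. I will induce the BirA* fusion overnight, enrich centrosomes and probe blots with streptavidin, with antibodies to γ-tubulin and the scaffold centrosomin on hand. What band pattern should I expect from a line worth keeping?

I too would be reading structure through a reaction. Proximity is my unsulfated end sugar, and a surface that accepts biotin is my favourable next sugar. A bait lacking that surface would look faint, and I might bin a good line.

The fusion is usually strongest, so that is my provisional expectation. But poor acceptance can beat even the closest proximity: Dictyostelium γ-tubulin labels nearby scaffolds strongly and itself weakly. For the fly protein, that is only grounds for checking.

I will align antibody and streptavidin strips, and judge lines by localisation and neighbour labelling above a ligase-only control. A faint fusion with bright neighbours stays, as a probable poor substrate. If centrosomin is missing, I needn't change enzymes as the chemists do. I will make it the bait and read both directions together.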